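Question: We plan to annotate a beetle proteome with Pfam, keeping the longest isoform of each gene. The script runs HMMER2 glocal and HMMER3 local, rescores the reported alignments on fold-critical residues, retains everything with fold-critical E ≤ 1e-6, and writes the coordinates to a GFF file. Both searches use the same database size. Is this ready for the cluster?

Best answer: Look at where two differently screened lists meet one threshold. The harder a list has been screened for high scores, the more convincing its remaining errors tend to look, so the threshold may reject quite different shares of them.

HMMER3 reports prefiltered fragments, whereas HMMER2 glocal includes many poor full-length alignments. Probably partly for that reason, HMMER3's wrong-superfamily hits look more significant after rescoring. Expect your script to pass about 10% of them, against 1% of HMMER2's, while appearing equally strict with both.

Calibrate the programs separately first, expecting HMMER3 to need a cutoff 100 to 1,000 times lower. Run SCOP sequences through both, label hits to models outside the correct superfamily as negatives, and choose cutoffs passing the same fraction of each program's reported negatives. For 1%, start near 1e-6 for HMMER2 and 1e-9 for HMMER3, then verify on held-out superfamilies.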